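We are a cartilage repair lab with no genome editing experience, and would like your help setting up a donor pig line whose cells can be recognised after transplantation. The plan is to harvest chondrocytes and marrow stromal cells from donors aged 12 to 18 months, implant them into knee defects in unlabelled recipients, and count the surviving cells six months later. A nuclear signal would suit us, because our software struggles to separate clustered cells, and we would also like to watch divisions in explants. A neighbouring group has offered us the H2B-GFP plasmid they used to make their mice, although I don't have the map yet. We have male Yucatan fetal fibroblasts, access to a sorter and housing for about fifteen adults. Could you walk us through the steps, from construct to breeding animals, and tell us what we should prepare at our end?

I would have a pig engineering centre knock H2B-GFP into one beta-actin (ACTB) allele, which gives ample signal for counting nuclei and watching divisions. Get the plasmid map first. H2B-GFP under the strong CAG promoter can suit mice yet cause neurodegeneration in pigs well before your harvest age, probably through overexpression.

At your end, arrange animal and GM approvals, and freeze early-passage, mycoplasma-tested, karyotyped fibroblasts. The centre builds a promoterless IRES-H2B-eGFP construct with porcine H2B and 1 kb homology arms, and targets the 3′ untranslated region with CRISPR, preserving the stop codon and polyadenylation signal. It sorts green cells after about four days, verifies junctions, copy number and a remaining wild-type allele, and clones pigs from two or three cell clones, chosen for uniformity over brightness.

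Keep two or three founder boars, mate them to wild-type sows at around seven months, and bank semen. Half the offspring will be carriers. Keep the line heterozygous, as tolerance in homozygotes is unknown. Monitor gait and growth through 18 months before expanding, stagger litters to fit your housing, and allow about three years to harvest.

Before commissioning, pilot lentivirally labelled cells to check segmentation, signal after chondrogenic differentiation and graft survival. GFP and donor antigens can both provoke rejection, so use SLA-matched recipients. Choose female recipients and male donors, so that a Y chromosome probe can distinguish silencing from cell loss. If the pilot label lasts six months, you may not need the line.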